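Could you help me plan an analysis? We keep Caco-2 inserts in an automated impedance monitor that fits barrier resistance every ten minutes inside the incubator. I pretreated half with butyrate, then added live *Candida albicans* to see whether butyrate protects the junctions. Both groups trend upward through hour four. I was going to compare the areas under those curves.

Your entire window has live yeast sitting in the current path. They inflate resistance for approximately six hours, possibly through surface buildup, and automated fitting cannot be assumed to remove that. Either group could be losing junctions unnoticed.

Rerun with Lucifer Yellow (1 mg/mL) added apically at inoculation, including yeast-free controls for each pretreatment. Sample basal fluorescence at zero and every hour through at least hour seven. Express each fluorescence increase as a percentage of its matching control's increase. Protection means that yeast drive this above 100 and butyrate reliably reduces the excess.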